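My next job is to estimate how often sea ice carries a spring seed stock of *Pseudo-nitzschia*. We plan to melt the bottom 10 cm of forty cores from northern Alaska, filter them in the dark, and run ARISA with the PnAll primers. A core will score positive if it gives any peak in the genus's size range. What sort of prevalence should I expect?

Everything hangs on a single signal being taken as proof of identity. Yet "specific" only means that nothing else responded among the things tested, and a new habitat offers new candidates. I remember that CD115, commonly read as a macrophage label, also sits on apparent dendritic cells in the mouse abdomen. Macrophages are overcounted until a second stain separates the two.

My equivalent of the dendritic cell is *Fragilariopsis oceanica*. I couldn't deduce that, but it's known to match these primers perfectly and to be common in Alaskan ice. Its 190 bp product falls inside my window. So I should expect many positives, possibly every core, however scarce *Pseudo-nitzschia* is. I could end up describing a seed stock made of the wrong genus.

I'll classify peaks before scoring cores. After calibrating against sequenced products at 1 bp resolution, I'll accept the confirmed sizes: 142, 147, 150, 151, 168, 178 and 180 bp. A core with only 190 bp has zero detected richness and no defined proportions. Unidentified peaks could be other polar genera, so cores that depend on them stay unresolved until I've sequenced those products.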